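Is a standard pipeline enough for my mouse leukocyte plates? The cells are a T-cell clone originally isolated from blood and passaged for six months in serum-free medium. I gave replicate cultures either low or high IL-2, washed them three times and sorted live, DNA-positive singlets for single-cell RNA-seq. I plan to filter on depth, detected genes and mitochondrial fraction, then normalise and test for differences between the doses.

Yes, the standard pipeline suits these cells. The case that needs more is a sort from freshly drawn blood. There, red cells and reticulocytes that survive lysis can enter a well together with a leukocyte, unnoticed by the DNA gate. Haemoglobin transcripts may then appear in a sizeable minority of otherwise sound wells, and it makes sense to score them and adjust for them.

Your clone has been passaged for six months. Red cells do not divide, so any from the original bleed have long since broken down or been diluted away, and the medium supplies no new ones. You have no reason to build globin tiers or add a Ter119 exclusion gate.

Go ahead with your plan. Choose cutoffs for depth, detected genes and mitochondrial fraction from their distributions, normalise for library size, and look for plate effects. Then sum the raw counts within each replicate culture and compare doses with a package such as edgeR or DESeq2. The cultures are your independent replicates, so base the test on them and report fold changes with adjusted p-values.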